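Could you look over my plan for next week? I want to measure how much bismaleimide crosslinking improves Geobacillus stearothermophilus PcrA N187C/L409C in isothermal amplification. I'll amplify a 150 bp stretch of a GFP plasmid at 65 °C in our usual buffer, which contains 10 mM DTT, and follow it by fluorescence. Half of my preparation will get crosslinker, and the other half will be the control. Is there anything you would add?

Run both halves through a DTT titration before you accept either as a control. The two engineered cysteines spontaneously form a disulfide that holds PcrA in its active conformation, so your untreated half should be considered at least partly locked. It drives amplification in 10 mM DTT, and inhibition takes more than roughly 50 mM. Your current design could therefore make successful crosslinking look useless.

1. Make the crosslinked half by reducing it, removing the reductant and adding bismaleimide immediately.
2. Amplify the GFP target with each half in 0, 10, 50 and 100 mM fresh DTT. Use the same helicase concentration throughout, low enough that helicase limits the reaction.
3. Find the dose that suppresses the untreated half most while sparing the crosslinked half. High DTT breaks the disulfide but leaves the bismaleimide bridge intact. Should no dose separate them, try a single-cysteine variant as your control.

Because the disulfide can reform, keep the selected dose in both reactions, and report the improvement measured at that dose.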